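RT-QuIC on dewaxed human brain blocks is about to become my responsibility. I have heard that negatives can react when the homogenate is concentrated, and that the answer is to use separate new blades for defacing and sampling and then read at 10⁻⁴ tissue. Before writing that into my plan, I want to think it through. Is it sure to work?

Does 10⁻⁴ separate cases from negatives better than 10⁻² or 10⁻³? Yes, in at least one assay using autopsy cortex and truncated hamster PrP. Does it detect most sporadic CJD there? Yes, across several subtypes. It also misses some prion cases, and an occasional negative still reacts in one well.

The blades guard against microtome carry-over. I can't promise they will silence every negative, since carry-over and random aggregation are both only candidate explanations. They still come first, because I don't want to lose weak cases by diluting away something I could have prevented. Suspect samples need recutting too, since contamination can survive a rerun.

Nor is the dilution universal. There is a full-length hamster PrP assay in which cleanly cut negatives remain negative at 10⁻².

I'll adopt both blade changes, then titrate positives and dozens of negatives with matching formic acid treatment from 10⁻² to 10⁻⁸. Starting from 10⁻⁴, I'll pick the best separation, confirm it and the threshold on independent controls, and make my calls there.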